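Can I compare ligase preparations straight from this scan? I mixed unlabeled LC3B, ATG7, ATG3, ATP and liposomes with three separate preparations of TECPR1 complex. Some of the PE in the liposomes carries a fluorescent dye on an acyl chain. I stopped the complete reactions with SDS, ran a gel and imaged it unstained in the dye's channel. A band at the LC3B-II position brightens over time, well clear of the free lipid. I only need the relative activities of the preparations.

A band in this scan arises when LC3B becomes covalently attached to the headgroup of a fluorescent PE molecule and carries it through the gel. Protein without attached lipid contributes no dye signal.

That settles the usual concern about unfractionated reactions. ATG7 and ATP produce soluble AMPylated LC3B, which can migrate with LC3B-II. When you detect the protein itself, as with Coomassie, both get counted, and you need to pellet the liposomes to tell them apart. Your dye is on the lipid, so the intermediate is invisible wherever it runs. You can go ahead with direct band measurements.

1. Match the ligase concentrations and use a common master mix, including a single liposome batch. Every preparation then encounters the same proportion of labeled PE.

2. Include a reaction without ligase to measure basal conjugation, and one without ATG3 to confirm that the fluorescent band requires conjugation.

3. Quench equal aliquots at several early times and load equal volumes. Put a shared reference sample on each gel if you need more than one.

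4. Scan before staining, keeping the settings fixed. Use a dilution series of your brightest sample to verify a linear response.

5. Integrate the band, subtract nearby background and plot intensity against time. Fit a slope over the interval in which the signal rises steadily.

6. Calculate relative activity as (test slope − no-ligase slope) / (reference preparation slope − no-ligase slope). Repeat the reactions independently to see whether differences between preparations exceed ordinary scatter.

Describe the result as relative incorporation of labeled PE. The enzymes may use labeled and unlabeled lipid with different efficiencies, so fluorescence alone does not give the percentage of all LC3B lipidated. For ranking preparations on identical liposomes, your scan provides what you need.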